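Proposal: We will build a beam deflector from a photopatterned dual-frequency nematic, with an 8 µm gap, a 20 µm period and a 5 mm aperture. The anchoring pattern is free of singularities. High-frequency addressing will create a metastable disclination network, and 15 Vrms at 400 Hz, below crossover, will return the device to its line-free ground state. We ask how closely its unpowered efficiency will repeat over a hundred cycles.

Review: The return step relies on a field that acts on the bulk to remove a structure held in place by an energy barrier. Such a structure may merely be suppressed and then re-form, probably because part of it persists under the field.

In thinner patterned cells, of about 3 to 5.5 µm, low-frequency drive by itself allows the grid to come partly back at zero field. This device is outside that range, but I suspect the same. Residual network would divert light, making efficiency erratic and probably low, and the authors might report this as device fatigue.

I recommend destabilizing the lines before aligning the director. Locate the crossover at the operating temperature, and sweep down through it at constant, moderate voltage, where strong fluctuations should break up the network. Then hold below crossover until the cell is mostly vertical and free of lines, and switch off. A starting point for a 1.7 kHz crossover is 5 kHz to 1 kHz at 8 Vrms over tens of seconds, although this thicker cell will probably need more voltage and finer tuning. Before the long run, compare relaxed images after repeated swept and unswept resets, and adopt settings that leave no periodic patches.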